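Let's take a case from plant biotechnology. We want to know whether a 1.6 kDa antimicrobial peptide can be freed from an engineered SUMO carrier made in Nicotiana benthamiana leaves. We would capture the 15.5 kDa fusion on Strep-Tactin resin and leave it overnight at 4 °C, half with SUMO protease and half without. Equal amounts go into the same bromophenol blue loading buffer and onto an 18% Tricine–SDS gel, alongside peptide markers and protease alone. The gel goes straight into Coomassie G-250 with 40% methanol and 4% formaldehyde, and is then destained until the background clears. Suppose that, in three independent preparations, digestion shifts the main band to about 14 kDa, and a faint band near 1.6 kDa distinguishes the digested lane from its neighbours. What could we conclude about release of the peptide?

We start with the sizes. Removing 1.6 kDa from a 15.5 kDa fusion should leave 13.9 kDa, which matches the shifted band. The peptide carries only about a tenth of the fusion's mass, so we expect its band to be faint, even with formaldehyde helping to hold it in the gel.

Could a faint blue band so low down simply be bromophenol blue? The dye does run near small peptides, but it washes out during staining and destaining, and both halves received the same loading buffer. Any remnant would therefore appear in the undigested lane too, whereas our band belongs to the digest alone. The protease-only lane shows that it did not arrive with the enzyme, and the undigested half shows that the overnight incubation did not produce it.

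We thus have both expected products, appearing only when fusion and enzyme meet, in three independent preparations. We can conclude that SUMO protease cleaves the plant-made fusion and releases a peptide of the expected size.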